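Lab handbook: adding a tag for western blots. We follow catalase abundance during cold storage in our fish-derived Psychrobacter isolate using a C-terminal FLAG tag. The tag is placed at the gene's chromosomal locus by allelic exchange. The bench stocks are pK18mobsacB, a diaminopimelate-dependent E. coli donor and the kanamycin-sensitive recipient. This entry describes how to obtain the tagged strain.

Use the standard allelic exchange procedure. A native Psychrobacter replicon is the default when a construct must persist as a plasmid, because even pBBR1 vectors can fail to replicate in this genus. Reports on that vary by laboratory, so such projects should test their empty vector in the recipient. Here the chromosome carries the tag, and no replicating vector is needed.

1. Clone the tag between homology arms of about 1 kb in pK18mobsacB, in frame before the stop codon. The arms direct recombination to the catalase gene.
2. Mate donor and recipient on agar containing diaminopimelate, which the donor needs to survive.
3. Select on kanamycin without diaminopimelate. This removes the donor and selects integrants, provided the vector cannot persist independently. Adding a native replicon would defeat this selection.
4. Confirm integration by junction PCR, because resistance alone does not establish location.
5. Grow without antibiotic, then plate on sucrose to select cells that have lost sacB.
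6. Sequence the locus in kanamycin-sensitive colonies, because the second crossover can leave either the tagged or the original allele.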